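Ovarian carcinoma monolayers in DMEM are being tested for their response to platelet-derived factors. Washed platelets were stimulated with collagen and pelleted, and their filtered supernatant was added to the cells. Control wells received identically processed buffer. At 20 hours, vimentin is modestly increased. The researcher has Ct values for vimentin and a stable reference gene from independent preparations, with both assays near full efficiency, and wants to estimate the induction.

Use the ordinary ΔΔCt calculation and keep the medium as it is. This follows from how the signal arises.

Platelets activate and release factors, those factors stimulate tumor cells, and vimentin transcripts accumulate. When intact washed platelets enter DMEM, its calcium may let the first event happen too early, which is the proposed reason for titrating EGTA in cocultures. Here the cells received filtered supernatant. Activation was already complete and the platelets were gone, so chelation has no premature activation to prevent.

What remains is to convert cycles into abundance. Product doubles each cycle, so a starting amount N reaches a fixed threshold T when N × 2^Ct = T. Thus N is proportional to 2^(−Ct). Dividing by the reference gene corrects for input and gives 2^(−ΔCt), where ΔCt is vimentin Ct minus reference Ct. Dividing treated by control gives 2^(−ΔΔCt), where ΔΔCt is treated ΔCt minus control ΔCt.

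Average ΔΔCt across preparations, calculate its confidence interval and transform both. Report the modest increase, alongside baseline expression, as the response to this supernatant.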